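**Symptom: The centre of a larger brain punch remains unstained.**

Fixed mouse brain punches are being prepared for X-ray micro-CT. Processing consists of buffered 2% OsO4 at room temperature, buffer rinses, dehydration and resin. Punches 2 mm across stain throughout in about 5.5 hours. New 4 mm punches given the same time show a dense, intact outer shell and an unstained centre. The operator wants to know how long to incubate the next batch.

**Likely cause:** The osmium has not had time to reach the centre.

**Before extending the time:** Scaling a schedule needs extra care when it includes a separate potassium ferrocyanide bath. That reagent can remove osmium from the surface inward, and very long exposure at room temperature can disintegrate tissue. Such a bath needs a validated protocol or its own timing test, judged at edge and core by electron microscopy. Here osmium is the only staining solution, so that concern does not apply. The dense, intact shell also fits ordinary incomplete penetration.

**Remedy:** Use the usual square law, t₂ = t₁(x₂/x₁)², where t is time and x is the depth to be reached. The distance to the centre has doubled from 1 mm to 2 mm, so allow 5.5 × 4 = 22 hours. Keep the concentration and temperature unchanged, and use ample solution.

**Confirmation:** The law is approximate, so scan or bisect one punch before embedding the rest. If a small unstained centre remains, continue the incubation and check again.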